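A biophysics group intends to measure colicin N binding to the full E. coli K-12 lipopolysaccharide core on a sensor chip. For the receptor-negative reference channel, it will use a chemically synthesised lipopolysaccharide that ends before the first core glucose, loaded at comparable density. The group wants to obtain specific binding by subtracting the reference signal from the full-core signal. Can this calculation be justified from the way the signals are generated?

Begin with the full-core channel. Its signal, F, is the sum of specific binding, S, and a background, B, from buffer effects and nonspecific adsorption. Thus F = S + B.

The reference gives R = s + B, where s is any specific binding left on that surface and the backgrounds are taken to be matched, as usual. Subtraction gives F − R = S − s. The calculation therefore requires s to be zero.

That requirement is unsafe when absence of a receptor is merely inferred from a deleted precursor-supply gene. In short colicin N efflux assays, ΔgalU cells respond almost like wild type, unlike the transferase mutants ΔwaaG and ΔwaaF. Residual glucose-bearing core in ΔgalU is one possible reason, and additional envelope changes in ΔwaaG are another.

This reference, however, is made by chemical synthesis, so its composition depends on no cellular pathway and neither possibility affects it. Colicin N does not bind specifically to material truncated before the first glucose. Hence s = 0 and S = F − R. Pass each concentration over both channels and subtract as planned.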